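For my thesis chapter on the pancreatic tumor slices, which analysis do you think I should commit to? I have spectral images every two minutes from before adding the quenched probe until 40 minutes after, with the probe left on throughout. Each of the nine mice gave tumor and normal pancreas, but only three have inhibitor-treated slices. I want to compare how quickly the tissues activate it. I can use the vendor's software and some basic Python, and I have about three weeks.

Commit to the initial slope of the unmixed activated-probe signal, compared between tumor and normal pancreas within each mouse. With probe left on, the curves may never plateau, so fitted rate constants would be poorly constrained.

- In week one, unmix everything in the vendor's software with one fixed library. Give intact probe its own component, since its glow can pass for activation. Record it freshly applied to nonactivating tissue such as skin, take activated probe from tumor at peak, and subtract autofluorescence from both. If their shapes differ no more than replicates do, or the fit is unstable, use one dye spectrum. Check for saturation, and export mean intensities from consistently drawn regions. Subtract the pre-probe baseline rather than dividing by it, since it's near zero, and subtract nearby bath signal if available.
- In week two, plot every curve and fit lines in Python over one shared window, perhaps 4 to 16 minutes. Choose it with tissue labels hidden, after mixing and before the curves bend. Average replicate slices, then run a paired t-test on the nine pairs, using log slopes if all are positive. Report the tumor-to-normal ratio with its 95% confidence interval.
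- In week three, write up, and check that shifting the window or dropping the intact component doesn't change the conclusion. Show the three inhibitor mice individually as percent inhibition, as supporting evidence without a significance test.

If there's no reasonably linear stretch, use the area under the baseline-subtracted curve instead. Call your measure an apparent activation rate, because penetration and retention contribute too. A plot joining each mouse's two slopes would make a good main figure.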